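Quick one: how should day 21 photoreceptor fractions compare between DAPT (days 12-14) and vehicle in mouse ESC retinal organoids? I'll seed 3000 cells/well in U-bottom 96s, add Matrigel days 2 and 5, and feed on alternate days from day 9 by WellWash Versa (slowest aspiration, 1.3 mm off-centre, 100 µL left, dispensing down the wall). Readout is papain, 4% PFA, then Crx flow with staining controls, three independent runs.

You should see a higher Crx-positive fraction with DAPT than with vehicle at day 21. I'm more confident of the direction than of the size, which will depend on your line and how much of each organoid becomes retina.

Notch signalling keeps retinal progenitors dividing. DAPT blocks the gamma-secretase cleavage that activates Notch, so many progenitors leave the cell cycle together, and a large share switch on Otx2 and then Crx. Days 12-14 fall early in mouse organoid neurogenesis, so the extra photoreceptors should lean towards cones, although Crx labels both rods and cones. Using up progenitors early also leaves fewer to make later cell types, so treated organoids may be smaller, and a higher fraction needn't mean more photoreceptors per organoid. Vehicle organoids will be making rods by day 21, which will narrow the gap somewhat.

I did wonder whether the washer could jostle the organoids enough to affect differentiation, but it would have to tear the epithelium or draw tissue into the needle. The organoids settle at the centre of the U-bottom, and you are aspirating slowly, off-centre, with 100 µL left over them and fresh medium running down the wall. Six or so exchanges like that should be no rougher than feeding by hand. Both arms also get the same handling, so there is no good reason for it to create or hide a DAPT effect, and I'd keep your settings.

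For the comparison, pool several organoids per condition, gate single cells, and set the Crx threshold from your staining controls. Then compare DAPT with its own vehicle within each run, treating the three runs as your replicates. The baseline will probably move between differentiations, but DAPT should come out ahead.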